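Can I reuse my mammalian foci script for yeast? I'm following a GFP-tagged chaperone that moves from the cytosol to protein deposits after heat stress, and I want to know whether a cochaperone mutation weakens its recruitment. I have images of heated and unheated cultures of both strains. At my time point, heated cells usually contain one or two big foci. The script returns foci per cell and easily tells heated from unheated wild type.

You can reuse the segmentation if it retains big foci, but change the output. A mutant that recruits less chaperone may still make one or two foci, so their number could hide the defect. Telling heated from unheated cells only shows that the script detects a full response.

For each cell, export the total area of its foci. Also export their mean fluorescence divided by that of the remaining cytoplasm, leaving out the vacuole. This ratio helps allow for differences in GFP expression. Give cells without foci zero area, leave their ratio undefined and report their percentage.

Compare the measures on your heated and unheated controls with (median₁ − median₂)/√(MAD₁² + MAD₂²), where MAD is 1.4826 times the median absolute deviation across replicate wells. Then compare strains over independent cultures and several times, since the mutant might just be slower. A separate deposit marker will help you see whether the deposits themselves have changed size.

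I'm extrapolating from limited evidence on parkin in mammalian cells, so check that milder heating gives intermediate area and intensity values.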